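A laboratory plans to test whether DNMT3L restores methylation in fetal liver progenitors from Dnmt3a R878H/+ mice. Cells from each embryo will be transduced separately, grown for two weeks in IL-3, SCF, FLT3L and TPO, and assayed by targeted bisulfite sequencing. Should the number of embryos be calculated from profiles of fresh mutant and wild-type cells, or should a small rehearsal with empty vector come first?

The treatment reinforces machinery that is already inside the control. Whenever a system can stand in for an input, omitting that input fails to give a truly untreated state. Structure prediction offers an analogy: AlphaFold 3 can place a lone receptor's tail where a signalling partner belongs, probably nudging the supposedly partner-free model toward its open shape.

In these progenitors, the stand-in is the DNMT3A activity that survives the dominant-negative mutation. If it raises the control, fresh profiles will promise too large an effect, and a real rescue may be missed for lack of embryos.

R878H/+ marrow cells do recover part of their methylation in this medium with empty vector alone, probably through sustained DNMT3A expression, while Dnmt3a-null cells scarcely recover any. For fetal liver this is only a suspicion, so choose the rehearsal and run it for the full two weeks. From its mean C and the fresh mutant and wild-type means M and W, calculate f = (C − M)/(W − M). Multiply the sample size based on fresh cells by about 1/(1 − f)². If f were one third, four embryos would become nine.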